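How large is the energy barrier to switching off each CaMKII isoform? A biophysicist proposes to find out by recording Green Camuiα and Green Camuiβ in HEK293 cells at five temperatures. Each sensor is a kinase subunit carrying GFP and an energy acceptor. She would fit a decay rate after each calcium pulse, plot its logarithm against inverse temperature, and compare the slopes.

The usual fit assigns all light to complete complexes, yet every GFP contributes. If smaller species supply a fraction f, the normalised signal is (1 − f)S_full + fS_small. In cleared HEK293 lysate, such species are abundant for Green Camuiβ, while the α sensor runs at full size. Whether S_small differs from S_full is unsettled, and one trace cannot separate them.

Therefore, look for late peaks by size-exclusion chromatography beside β tagged only with GFP, using GFP-tagged α to mark full complexes, and blot for cleavage. Calculate barriers only from intact, full-size sensors.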